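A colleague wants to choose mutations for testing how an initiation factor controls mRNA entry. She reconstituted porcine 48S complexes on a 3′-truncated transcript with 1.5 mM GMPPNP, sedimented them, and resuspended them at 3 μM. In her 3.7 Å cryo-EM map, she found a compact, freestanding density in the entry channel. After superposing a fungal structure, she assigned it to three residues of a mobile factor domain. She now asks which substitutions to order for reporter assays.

The order should wait, because the three residues may really be one molecule of GMPPNP. If so, the mutants would probe a contact that does not exist, and any reporter defect would be misread. The superposition shows only that a domain can lie nearby in a fungus.

The main omission is the assembly mixture. She should inventory all reagents at their highest levels, including the 1.5 mM analog. Its final concentration is roughly C = C_buffer + f × C_assembly, where f is the proportion of the final volume left from assembly. An illustrative 2% raises 3 μM to 33 μM. Putting a guessed affinity into C/(C + Kd) cannot exclude binding, particularly as the sample may not be at equilibrium.

She should then establish which sites the truncation exposed, since their stacking surfaces and positive charges suit free nucleotides. Comparing the feature with an ordered nucleotide in the same map will show whether it is nearer 0.5 kDa or the 8 kDa of a 70-residue fold. Secondary structure or a link to a chain would justify trying protein or RNA first.

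Failing that, GMPPNP takes priority, even with another copy bound to eIF2. She should look for a planar, stacked base and phosphates adjoining magnesium or basic side chains. Other additives, ions and her peptide should then compete with it, each refined against one half-map and evaluated against the unused one.

She also needs an alignment showing that the fungal domain itself is conserved in pig, and related maps filtered to equal resolution. A stray nucleotide should vanish when a longer transcript fills the channel. Because this explanation rests on little evidence, a reconstitution that drops or swaps the analog is worth doing before any cloning.

A good fit should be reported as consistent with GMPPNP, probably introduced during assembly at 1.5 mM. An unclear feature should stay unmodeled. Neither outcome supports a gating mechanism or gives a reason to mutate those residues.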